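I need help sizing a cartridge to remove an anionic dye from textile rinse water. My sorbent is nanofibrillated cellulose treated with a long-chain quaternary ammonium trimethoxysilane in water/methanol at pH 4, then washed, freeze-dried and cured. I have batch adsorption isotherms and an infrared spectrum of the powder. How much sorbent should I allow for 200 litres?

Confirm that the powder is cationic before sizing anything. Washing after a pH 4 treatment can remove essentially all the silane, so your isotherms may describe bare cellulose.

If its zeta potential is negative after ethanol washing, remake it. Stir the silane in water at pH 8 for two hours, then react it with the fibrils in 2:1 water/methanol at pH 8 for 24 hours, unheated. This probably lets it condense before washing. Wash, dry and cure as before, verify positive charge, and check for aggregates. Size the cartridge from fresh isotherms.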